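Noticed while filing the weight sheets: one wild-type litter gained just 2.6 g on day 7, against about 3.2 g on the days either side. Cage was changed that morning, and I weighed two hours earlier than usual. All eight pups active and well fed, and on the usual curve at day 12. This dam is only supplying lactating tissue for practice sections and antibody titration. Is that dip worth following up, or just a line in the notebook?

Just a line in the notebook. Weighing two hours early made that a 22-hour interval, which alone takes an expected 3.2 g down to about 2.9 g. The remaining 0.3 g is less than 40 mg per pup, easily covered by a nursing bout delayed by the cage change, or by catching them just before a feed. With all eight active, well fed and on the usual curve at day 12, I have no reason to suspect a lactation problem, and the tissue is fine for practice sections and antibody titration.

I'll leave the value as recorded and add: "Day 7 gain 2.6 g, weighed 2 h early, cage changed that morning. Pups well, on usual curve at day 12. No action."

When litter gain is an actual endpoint, I'll note the clock time and weigh before changing the cage. This dam can go ahead for collection as planned.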